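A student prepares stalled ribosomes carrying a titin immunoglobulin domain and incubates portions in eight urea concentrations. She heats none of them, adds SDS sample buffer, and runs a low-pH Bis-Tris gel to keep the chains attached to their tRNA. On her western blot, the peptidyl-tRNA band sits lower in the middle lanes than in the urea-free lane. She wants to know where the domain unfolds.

**Does the lower band mark unfolding or cleavage?**

It demonstrates neither. Despite SDS, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations. The effect is known from one protein system, so she should test hers.

**How should she test it?**

She should digest part of each incubated sample with RNase A and run it alongside the untreated portion.

**How does she read that blot?**

A level row of free chains shows that the shift depends on attached tRNA. Remaining differences call for checking incomplete digestion, proteolysis and gel distortion.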